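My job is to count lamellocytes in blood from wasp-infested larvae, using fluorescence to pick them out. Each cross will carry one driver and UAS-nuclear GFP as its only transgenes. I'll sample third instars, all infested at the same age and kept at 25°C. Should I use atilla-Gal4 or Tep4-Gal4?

Age differences could skew counts, but these larvae are matched.

What catches my eye is a driver that starts only as the cell differentiates. When the aim is to remove a protein, late onset probably leaves old molecules working. For lamellocyte RNAi I'd therefore choose Tep4-Gal4, which starts earlier, is stronger there, and spares plasmatocytes. My shape controls would be frl, Rac2 or Cdc42, as WAVE and Arp2/3 knockdowns look normal.

That difficulty needs an existing protein that must disappear, and these crosses only add one. Nothing has to decay before a nucleus turns green. Tep4-Gal4 would also label prohemocytes, which I don't want to count. I'll take the ordinary marker driver, atilla-Gal4, and report green nuclei as a fraction of all blood cells.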